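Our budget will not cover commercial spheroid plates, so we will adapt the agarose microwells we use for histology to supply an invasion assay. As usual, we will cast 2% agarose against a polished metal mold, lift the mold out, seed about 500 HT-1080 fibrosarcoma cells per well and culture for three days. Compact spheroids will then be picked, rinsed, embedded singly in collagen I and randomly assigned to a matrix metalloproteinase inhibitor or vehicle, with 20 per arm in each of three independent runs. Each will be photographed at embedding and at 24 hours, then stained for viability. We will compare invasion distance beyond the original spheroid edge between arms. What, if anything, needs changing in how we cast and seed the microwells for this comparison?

Let's see what could carry over from the microwells into the invasion result. The mold comes to mind first, since its surface gets copied into the agarose. But it's polished, cells barely adhere to agarose, and the metal is gone before seeding. You also already use this casting and culture routine, so we aren't asking it to form spheroids under new conditions.

What's new is that they have to come out alive. Five hundred cells, each roughly 15 µm across, should make a ball around 130 to 150 µm wide, somewhat larger after three days of growth. That's large enough to pick and small enough that I wouldn't expect an oxygen-starved core. Picking could scuff the surface, but you're choosing compact spheroids and assigning treatment afterward, so handling damage won't systematically favor either arm.

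Could agarose come along and obstruct invasion? At 2% it stays a firm gel at 37 °C, and the spheroids sit in its cavities without being encased. Your rinse addresses loose fragments, and any occasional remnant is again there before randomization.

Then there's uneven seeding, which would give different starting sizes. You photograph each spheroid at embedding and measure from its own original edge, so a larger one doesn't automatically score as more invasive. Any remaining effect of size should be spread across both arms, with 20 in each and three independent runs to show whether the difference repeats. And if the inhibitor reduces spread by killing cells, that is what your viability stain is there to catch. By then, both arms are in the same collagen and the microwells are out of the picture.

I don't see anything that needs changing for this comparison. Cast and seed them as you usually do.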